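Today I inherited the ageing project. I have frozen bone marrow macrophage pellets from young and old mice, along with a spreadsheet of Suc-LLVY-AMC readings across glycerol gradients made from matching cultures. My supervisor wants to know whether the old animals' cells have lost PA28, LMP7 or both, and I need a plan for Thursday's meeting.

The natural first move is to sum each peak, divide by the young average and investigate only the low values. But I could throw away the very samples I want. Although PA28 strongly activates purified cores, its removal can leave a macrophage gradient looking much the same. LMP7 gets replaced by β5, and I cannot even predict the direction of that effect, since other groups describe less, similar or more cleavage with no established explanation.

So I will lyse a pellet from every mouse and probe equal protein for PA28β and LMP7. Those bands will be my measure of loss.

Given such a mixed literature, and so little of it on PA28, I also need macrophages lacking each protein, processed alongside wild type by our protocol. I will adopt an activity threshold only if they separate beyond replicate noise. A gradual decline with age might not mimic a knockout anyway.

If an old mouse shows both faint PA28 and a much smaller peak, I will suspect something extra and check its core α-subunits.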